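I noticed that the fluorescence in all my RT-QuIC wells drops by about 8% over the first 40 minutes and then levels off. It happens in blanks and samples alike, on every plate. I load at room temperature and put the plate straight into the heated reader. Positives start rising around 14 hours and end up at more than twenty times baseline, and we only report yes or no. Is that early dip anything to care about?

No, that dip is nothing to worry about. It is almost certainly the plate warming up. Thioflavin T fluoresces less as the temperature rises, and a plate loaded at room temperature takes some tens of minutes to equilibrate. Seeing the same drop in blanks and samples on every plate fits that well. An 8% shift that ends within the first hour won't affect a yes or no call on a twentyfold rise starting at 14 hours.

The only thing worth checking is how you set your threshold:

1. If you use a fixed fluorescence cutoff well above baseline, carry on as you are.
2. If you use the mean of the early readings plus some number of standard deviations, the dip inflates both and raises the cutoff a little. Taking the baseline from a flat stretch, such as hours 1 to 3, is tidier, though a validated method with this much margin can stay as it is.

There is no need to prewarm the plate or repeat any runs. A line in the protocol saying that an initial fall of about 8% is expected will save the next person wondering. I would only look again if the signal began falling for hours or only in certain wells, in which case check the plate seal first.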